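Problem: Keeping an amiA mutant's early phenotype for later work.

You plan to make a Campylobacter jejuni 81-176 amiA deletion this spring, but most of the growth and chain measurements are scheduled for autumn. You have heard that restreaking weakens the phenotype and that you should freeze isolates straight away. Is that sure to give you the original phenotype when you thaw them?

Answer: No. Immediate freezing is the first thing to try, but whether the severe phenotype survives it is untested.

What happens on plates: The mutant begins very slow growing and tacky, with some very long chains. Passage speeds its growth, restores normal texture and, by roughly the fifth transfer, removes the longest chains. This description comes from bench observation and images, without quantification. Sequencing reveals no suppressor, so it cannot certify a stock as unchanged.

Action: Freeze several independent isolates at once, and characterize them in spring as well. Grow them beside wild type on Mueller-Hinton agar at 38°C in 6% oxygen and 12% carbon dioxide. At 24 hours, note colony size and texture and photograph the cells, including clumps. Log each passage and repeat after five. Expect the later cultures to look milder, and report them next to the early ones.

In autumn, compare thawed cultures with those records and use them for the traits that match, trying a fresh deletion for any that do not. Move the main severity measurement to spring, before the cells are ever frozen.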